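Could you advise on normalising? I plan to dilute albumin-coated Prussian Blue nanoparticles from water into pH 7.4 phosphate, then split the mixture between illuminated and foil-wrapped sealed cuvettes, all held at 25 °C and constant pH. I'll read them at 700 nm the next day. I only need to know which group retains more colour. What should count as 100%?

Lamp heating is the obvious concern, but your temperature control covers it.

More interesting is that your fading has two sources, and a total overstates whichever one it is named for. A detergent extract similarly seems too large when a watery layer beneath it is measured too. Your particles' band will reversibly shift blueward and fall about 20% within seconds of entering buffer, which a water reference counts as destruction. Quoting percent degraded would therefore require an immediate reading in buffer.

To upset a ranking, however, that step would have to differ between groups. Yours come from one mixture and share it exactly, and dividing both by the same number cannot change their order. Use an ordinary water dilution as 100%, and report which group is higher.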